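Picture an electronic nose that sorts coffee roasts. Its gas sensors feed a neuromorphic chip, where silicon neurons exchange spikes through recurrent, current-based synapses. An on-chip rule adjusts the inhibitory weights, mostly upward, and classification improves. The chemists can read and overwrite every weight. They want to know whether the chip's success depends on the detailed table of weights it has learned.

It is tempting to scramble the table and watch accuracy fall. Think about what that does, though. A silicon neuron with heavy input has acquired heavy inhibition, and scrambling gives it somebody else's. You can wreck the chip's activity this way even if simply turning up inhibition everywhere would have done the job.

So try turning it up everywhere. With current synapses, the balance g is mean inhibitory charge per spike divided by mean excitatory charge per spike. Load a fresh random table from the distribution used before learning, multiply its inhibitory entries by final g over starting g, and disable the rule. Replay the same sensor signals. Check that rates, irregularity, correlations, and dominant activity components resemble the trained chip's, and tune g on those if needed. Then refit the classifier and score unseen samples, using several random tables.

If these tables do about as well, balance suffices for sorting these roasts. If the learned table wins despite similar dynamics, its detail probably helps. Test subtler roast differences before you generalize.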